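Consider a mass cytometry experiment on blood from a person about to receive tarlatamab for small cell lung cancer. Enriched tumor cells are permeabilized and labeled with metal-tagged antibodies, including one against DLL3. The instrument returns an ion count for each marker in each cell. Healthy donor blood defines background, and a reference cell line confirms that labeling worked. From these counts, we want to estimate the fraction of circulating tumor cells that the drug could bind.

An ion count arises from bound antibody, and an antibody binds one epitope. The data therefore measure that epitope's presence. Suppose it lies in DLL3's cytoplasmic tail, while the drug's site is extracellular.

First, divide the cells into three classes. A fraction a carries surface DLL3 with a recognizable tail. A fraction b carries surface DLL3 whose tail epitope has been lost through splicing. The remainder carries no detectable DLL3. For simplicity, ignore protein held entirely inside cells.

Second, write down what each reagent sees. The tail-positive fraction, calculated as positive tumor cells divided by all tumor cells, is T = a. The fraction with the drug's site is E = a + b.

Third, subtract to obtain E − T = b. When T is zero, E can lie anywhere from zero to one. The only justified report is thus "cytoplasmic epitope not detected; tarlatamab binding undetermined."

Fourth, ask what could constrain b. Acquiring more cells narrows the uncertainty in a and leaves b unknown. The reference line shows that the reagent detects a normal tail, but b belongs to the patient. New measurements are required.

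Fifth, estimate E directly. Label a second pretreatment aliquot without permeabilization, using a validated extracellular antibody, ideally matched to the drug's site.

Sixth, test the cause of any gap, since antibodies also differ in sensitivity. Amplify and sequence the transcript's tail-encoding region from the patient's cells and the positive reference. Total RNA counts add the isoforms together and cannot do this job.

Finally, combine the measurements. E well above T, with altered tail splicing, supports a false negative. E and T near zero, with little transcript, support low expression in the sampled cells.

Evidence that b can be large in responding tumors is sparse, and this scheme is not clinically validated. Nevertheless, T alone cannot justify denying treatment.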